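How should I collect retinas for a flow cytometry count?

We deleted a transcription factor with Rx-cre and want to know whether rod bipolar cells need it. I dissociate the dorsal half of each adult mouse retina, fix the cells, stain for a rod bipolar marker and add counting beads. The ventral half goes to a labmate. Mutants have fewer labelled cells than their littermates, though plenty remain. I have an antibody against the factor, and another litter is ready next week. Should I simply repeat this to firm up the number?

Change the dissection first. Rx-cre can delete completely on the nasal side while leaving patches of intact cells elsewhere. A dorsal half is therefore likely to contain cells that still have your gene, and dissociation erases any record of where they lived. Ordinary dorsoventral sections would be a poor cross-check, since they also miss nasal retina.

If the gene acts within the affected cells, observed fractional loss is roughly true loss multiplied by the fraction recombined. Tissue that is half recombined will keep about half its rod bipolar cells even if the gene is indispensable.

1. Mark the dorsal pole before removing each eye, and write down left or right. You need both to find the nasal side.
2. Reserve some eyes as oriented wholemounts and stain for the factor, backed by a Cre reporter if you have one. Draw your dissection boundaries from deletion alone, without consulting cell loss.
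3. Cut out the fully deleted region and dissociate it in its own tube. This is your primary comparison. Run temporal tissue separately.
4. Take control pieces of the same area, position and distance from the optic nerve head. Process them identically and report bead-corrected counts per tissue area for each region.
5. Add the factor's antibody to your panel, provided it works in flow and normal adult rod bipolar cells express the protein. Positive survivors escaped deletion. Negative survivors show that the type can persist without it.
6. Confirm the loss with an independent marker, ideally on nasotemporal sections through the optic nerve head, since dissociation itself loses cells.

If other cell types decline indirectly, examine all quadrants, because those losses need not track local deletion.

The nasal preference rests on limited, qualitative evidence, so let step 2 decide where you cut. Should your map show uniform deletion, matched dorsal halves are fine.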